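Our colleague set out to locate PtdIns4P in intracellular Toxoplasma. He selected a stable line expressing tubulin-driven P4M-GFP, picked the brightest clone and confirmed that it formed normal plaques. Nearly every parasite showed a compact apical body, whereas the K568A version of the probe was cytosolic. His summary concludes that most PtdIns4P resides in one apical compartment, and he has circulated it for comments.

A lipid probe occupies the lipid it reports, so its image shows a cell that it may already have changed. Plentiful P4M commonly causes small vesicles bearing dense granule cargo to collect in just such an apical body. Picking the brightest clone favours this outcome. Normal plaques are compatible with it, and K568A would be cytosolic whether the body was native or induced.

The essential missing control is GRA3 staining of the probe-free parent alongside both lines. He should judge granules from GRA3 alone as dispersed, clustered or absent, counting at least 50 vacuoles per line in each of three replicates. If clustering is common with P4M and rare in both controls, the probe produced it.

He should then rebuild the map with the low-affinity probe GOLPH3, avoiding tandem constructs. Cells should be grouped by total fluorescence and used only where granules resemble the parent's, since even weak binders can cause clusters in excess. New stable clones should be selected with the probe held down by an auxin degron. With P4M, clusters should emerge some five hours after washout and clear within a day of restoring auxin.

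Co-staining for TgSORTLR will show whether the signal follows the trans-Golgi or GRA3. Cell-cycle stage belongs in the record, because P4M shifts onto the Golgi at the onset of division without the cargo dispersing. Any FAPP1 comparison must be done live, as that probe disperses on fixation.

Two measurements would confirm the diagnosis. The first is GRA3 secretion at fixed settings, calculated from mean intensities I and areas A as [(I_vacuole membrane − I_parasite nucleus) × A_vacuole membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. It should drop by around half. The second is vesicle diameter by electron microscopy, roughly 150 nm compared with 250 nm for ordinary granules.

Finally, "most" should go. Undisturbed cells can support Golgi and post-Golgi pools, but these probes do not establish their proportions.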